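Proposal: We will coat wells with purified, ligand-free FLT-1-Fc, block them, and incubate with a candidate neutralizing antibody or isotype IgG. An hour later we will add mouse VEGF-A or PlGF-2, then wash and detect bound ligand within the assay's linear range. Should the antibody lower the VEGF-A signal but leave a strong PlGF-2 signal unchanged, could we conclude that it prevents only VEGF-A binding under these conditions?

Review: An unchanged reading for one of two ligands after antibody treatment made me pause. When such readings are used to infer what a receptor was holding, they depend on the antibody breaking up existing complexes, which it may do for one ligand only, even where sites overlap. A receptor loaded with PlGF-2 can then seem to have held none, and a separate displacement test is needed.

Here, though, the antibody meets an empty receptor. There is no earlier load to release or overlook, and the claim concerns prevention of binding, which is just what this order of addition measures.

The conclusion would stand. Run the assay as written, compare each ligand with its own isotype wells, and report selective prevention of binding at the concentrations used.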